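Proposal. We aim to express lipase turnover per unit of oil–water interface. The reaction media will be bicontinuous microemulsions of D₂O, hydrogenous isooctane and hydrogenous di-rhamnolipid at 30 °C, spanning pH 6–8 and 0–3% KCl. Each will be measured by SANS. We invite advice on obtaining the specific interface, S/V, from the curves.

Review. Your denominator will come from a model whose structure is taken on trust. If that structure lacks a component, the fitted numbers take up the slack, often unnoticed. A population with two past expansions can likewise pass a one-expansion test, yielding a date that misses one event.

The customary Porod fit allows one diffuse boundary. Sugar headgroups probably contribute a further layer, so roughness t comes out low and S/V high. Turnover per area would be understated, and unevenly, creating a false dependence on salt or pH.

At pH 8 without salt, this surfactant may offer no Porod region whatever. For every medium, constrain the background and test whether q⁴exp(q²t²)I levels off. Obtain the period d from the peak and compare (d/2)(S/V)/[φ(1−φ)], where φ is oil's share of oil plus water, with the expected 6–7. Call the values apparent where there is a plateau, and withhold them elsewhere. Do not borrow a salted sample's area. For one denominator throughout, use 14φ(1−φ)/d and declare it model-dependent.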